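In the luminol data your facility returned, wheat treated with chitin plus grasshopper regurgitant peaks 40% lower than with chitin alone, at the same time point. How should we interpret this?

The regurgitant reduces the light signal, but that alone doesn't show that it suppresses the wheat's response. My first suspicion would be assay interference, since regurgitant can contain pigments and other small molecules that absorb or quench luminol's light, as well as enzymes and antioxidants that remove peroxide. A lower peak with unchanged timing fits that, although true suppression can look identical.

The quickest check is to add about 10 µM hydrogen peroxide to the luminol and peroxidase mix without tissue, with and without regurgitant at the same dose and pH. A drop of around 40% would mean interference could explain the whole effect. In that case, try dialysing it (3.5 kDa cut-off) and keeping the retained fraction, since small quenchers can persist after dilution, boiling or filtration. Grasshopper regurgitant may instead interfere through an enzyme, so try boiling or a 3 kDa filtrate if dialysis fails. Repeat the experiment with a preparation that passes the check, remembering that cleanup could also remove a real suppressor.

If there is no drop, suppression becomes more plausible, though gut chitinases could also be degrading the elicitor. Try flg22 as a second elicitor, and pretreat tissue with regurgitant, rinsing before adding chitin. Reduced MAPK activation or defence gene expression would give independent support, although these can stay normal if only ROS production is affected.

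Also compare integrated signals, include regurgitant alone, and confirm that the difference holds across plants and about three runs, since leaf pieces vary widely. Until then, describe it as a 40% reduction in peak chitin-induced luminescence.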